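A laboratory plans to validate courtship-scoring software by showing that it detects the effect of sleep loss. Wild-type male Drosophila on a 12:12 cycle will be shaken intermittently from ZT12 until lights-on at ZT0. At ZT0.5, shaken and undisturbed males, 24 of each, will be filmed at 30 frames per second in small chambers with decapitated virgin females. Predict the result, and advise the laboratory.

Model answer: The plan treats a manipulation as a positive control without establishing that it works at the chosen duration and time of day. Whenever a supposed positive control produces little real change, an accurate instrument reports little change and appears insensitive.

Here the control is a single night's shaking, assessed at dawn, and the instrument is the software. The two groups will probably receive similar scores. The laboratory might then reject a sound program, or adjust it until it reports a difference that isn't there.

It is an empirical finding that shaking over ZT12-ZT0 leaves male courtship about normal, whereas ZT16-ZT4 reduces it and sixteen hours impair it severely. Arousal at dawn may mask moderate sleep pressure, but that idea is untested. Because the schedule comparison rests on one strain in one laboratory, the deficit should first be confirmed by hand scoring.

The laboratory should shake males over ZT12-ZT4 for 15 seconds per minute, and film them for ten minutes at ZT4.5 beside undisturbed males. To call the detected difference an effect of sleep loss, it also needs males shaken over ZT20-ZT4 for 30 seconds per minute. These experience equal shaking, ending at the same moment, and should court much more.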